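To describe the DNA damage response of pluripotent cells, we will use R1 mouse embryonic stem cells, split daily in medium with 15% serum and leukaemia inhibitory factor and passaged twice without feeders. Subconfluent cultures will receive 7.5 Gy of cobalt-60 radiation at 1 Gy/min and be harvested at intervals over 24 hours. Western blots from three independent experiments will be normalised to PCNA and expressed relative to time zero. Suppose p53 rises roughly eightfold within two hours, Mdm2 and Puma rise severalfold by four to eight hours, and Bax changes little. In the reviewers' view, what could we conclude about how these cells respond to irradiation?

Each fold change assumes that PCNA represents the same amount of cellular material before and after irradiation. That deserves a look, because PCNA is linked to proliferation, participates in repair and can be regulated by p53. However, it is abundant and long-lived, and its immediate response to damage mainly involves chromatin recruitment and modification, which barely alter the total in a whole-cell lysate. It would have to fall about eightfold in two hours to create the p53 result, which is implausible. Such a fall would also inflate Bax, whose ratio stays nearly constant.

The time-zero reference also differs from later samples in culture age and, potentially, cell composition. A dose of 7.5 Gy should cause G2 accumulation and substantial apoptosis in these cells, so samples near 24 hours may mainly represent survivors, particularly if floating cells are discarded. This qualifies the late measurements, but selection or a few extra hours of growth could hardly generate the large, ordered changes seen within two to eight hours. Two feeder-free passages should also leave too few fibroblasts to account for them.

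The supported conclusion is that R1 cells mount a rapid, functional p53 response to ionising radiation. The early accumulation is consistent with p53 stabilisation, and the subsequent rise in Mdm2 and Puma fits activation of its targets, engaging both negative feedback and pro-apoptotic signalling. Bax abundance is largely unchanged, showing that the target proteins do not all respond equally. This does not mean that Bax is inactive, since Puma can promote activation of the existing pool without new synthesis. The blots can be reported on those terms, while claims of strict p53 dependence, cell death or a G1 checkpoint would each need direct measurement.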